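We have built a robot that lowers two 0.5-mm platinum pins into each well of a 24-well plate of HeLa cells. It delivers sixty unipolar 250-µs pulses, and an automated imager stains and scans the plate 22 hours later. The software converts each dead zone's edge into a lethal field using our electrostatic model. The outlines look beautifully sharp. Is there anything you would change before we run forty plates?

Change the negative pin and the schedule. Pulses this long can blanket a thin cathode in bubbles, unpredictably altering the field at both pins despite sharp outlines. Try a 1.2-mm cathode, 2.2 mm from the thin anode between centers, and update the model. Stain at 2–4 hours, because overnight detachment and repopulation can shrink lesions and inflate thresholds. Locate the border beside the anode, perpendicular to the pin-to-pin line, and multiply its modeled field per volt by your voltage. Findings elsewhere are mixed, so check bubbling and timing on one plate first.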